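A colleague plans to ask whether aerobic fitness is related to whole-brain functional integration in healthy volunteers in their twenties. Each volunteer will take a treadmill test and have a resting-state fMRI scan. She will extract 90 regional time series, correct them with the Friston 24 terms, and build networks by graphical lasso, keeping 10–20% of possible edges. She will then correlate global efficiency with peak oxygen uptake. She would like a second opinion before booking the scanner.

Most people would trust partial correlation to deal with shared noise, perhaps adding the global signal as a 91st series for safety. Yet in young-adult data with 90 regions and this same correction, graphical lasso leaves global metrics correlated with head motion at about 5–25% density. The extra series leaves those correlations unchanged. If fitter volunteers lie stiller, their stillness could pass for a difference in integration.

What weakens the correlations is regressing the global signal out before fitting. She should average the 90 series at each time point, regress every series on that average, and give the residuals to graphical lasso, tuning each person's penalty to the same densities.

She should also fit the networks without this step, and correlate efficiency with mean framewise displacement across volunteers in both versions. Both belong in the paper, because regression might also remove real neural differences, and a network less tied to motion need not be more accurate.

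My recommendation is to proceed with prior regression added, reporting any remaining motion dependence and whether the fitness association changes.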